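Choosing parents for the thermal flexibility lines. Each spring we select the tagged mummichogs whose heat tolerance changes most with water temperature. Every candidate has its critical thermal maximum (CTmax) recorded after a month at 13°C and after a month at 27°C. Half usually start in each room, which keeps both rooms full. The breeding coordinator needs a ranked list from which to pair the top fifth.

Run every candidate cold first. Warm acclimation and testing can leave CTmax about 1°C high after a month in the cold, whereas cold history seems to leave warm readings alone. Mixed schedules therefore push warm starters down the list.

1. Test cold, allow four weeks warm, and retest, so that candidates share one history.
2. Keep constant-temperature controls to reveal time and retesting effects.
3. If some must start warm, allow six to eight weeks cold. Check for a plateau in spares with matching histories, using new individuals each time because testing may harden them.
4. For mixed records, fit `CTmax ~ temperature * order + log(mass) + sex + (1 | fish)`, adding replicated tanks. Contrast orders at each temperature with confidence intervals, since a cold-only gap suggests carryover.
5. Rank warm minus cold CTmax within each order. Otherwise you partly select parents for their room assignment.

These precautions are reasoned rather than tested, and the evidence covers one species without excluding time effects, so inspect the controls before pairing.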